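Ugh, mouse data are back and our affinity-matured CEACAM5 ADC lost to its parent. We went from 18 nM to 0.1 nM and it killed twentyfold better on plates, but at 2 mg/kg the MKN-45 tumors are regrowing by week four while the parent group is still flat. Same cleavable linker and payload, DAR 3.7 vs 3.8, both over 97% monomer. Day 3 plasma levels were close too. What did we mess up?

Probably nothing. This looks like a binding-site barrier: at 0.1 nM, the ADC gets trapped on the first cells outside vessels, while the parent spreads deeper. Monolayers hide that penalty.

Dose a few mice with each and stain tumors at 24 to 72 hours for human IgG, CD31 and CEACAM5. Tight perivascular rings would support this. Then try co-dosing 2 mg/kg ADC with 6 to 10 mg/kg of the same naked antibody to push it deeper.

Follow plasma for at least three weeks too, since faster target-mediated clearance may not show in the first week.

If total tumor uptake is low, suspect capture by shed CEA, which total IgG measurements can miss. Measure free versus complexed ADC in plasma; heavy complexing favors weaker binding or a membrane-proximal epitope.

Meanwhile, keep the parent as your lead, and test any 1 to 10 nM intermediates you saved. Rank them on tolerability and low-dose tumor control over six to seven weeks.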